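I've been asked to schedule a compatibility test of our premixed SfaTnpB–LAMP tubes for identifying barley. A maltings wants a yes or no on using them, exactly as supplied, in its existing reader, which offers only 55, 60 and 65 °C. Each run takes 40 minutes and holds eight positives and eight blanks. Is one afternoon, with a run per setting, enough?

These temperatures suit the amplifying enzyme, and the detector has to live with them. A detector that turns over repeatedly needs little product, so such mixtures can work best well below the amplifier's preferred heat. For SfaTnpB that means around 48 °C, and hot tubes may amplify yet stay dark. If I were developing the assay, I'd book time for cooler runs and reagent dilutions.

But neither the mix nor the reader can change. Dark positives at all three settings would mean no, however well the tubes performed at 48 °C. I'll book the one afternoon, compare positives with blanks at each setting, and report whether the tubes work in that reader.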